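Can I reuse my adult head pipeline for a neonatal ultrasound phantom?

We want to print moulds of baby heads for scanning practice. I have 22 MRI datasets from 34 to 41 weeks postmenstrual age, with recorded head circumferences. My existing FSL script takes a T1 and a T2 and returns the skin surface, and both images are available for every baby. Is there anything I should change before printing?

Yes. If your script calls Betsurf with both contrasts, the T2 may make a newborn's skin surface considerably less accurate. Removing it helps, but can still leave isolated errors of about a centimetre. Plain T1 thresholding tends to match T1-only Betsurf overall with far smaller worst defects.

Set aside datasets with missing scalp or outlines spoiled by movement or swelling. Score every possible T1 cutoff as w0 × w1 × (m0 − m1)², meaning the product of the two voxel fractions and the squared gap between their mean intensities. Use the top score, fill the head in all three orientations, and extract its one-voxel outline.

Before printing, draw reference outlines for about three babies at four ages each, and ask a colleague to duplicate two. Test thresholding and T1-only Betsurf using nearest distances to and from those outlines. Plot each head's mean, 95th percentile and maximum by age, favouring low extremes when means agree. Check for consistent oversizing or undersizing against recorded circumferences.

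This rests on modest evidence about the outer scalp only. T2 might still help if you later model the skull.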